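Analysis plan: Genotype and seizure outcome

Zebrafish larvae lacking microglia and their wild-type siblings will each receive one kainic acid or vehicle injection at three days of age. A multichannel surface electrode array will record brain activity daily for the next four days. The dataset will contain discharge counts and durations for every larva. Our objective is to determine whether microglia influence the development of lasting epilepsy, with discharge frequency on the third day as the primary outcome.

Discharges may originate from altered networks or from retained kainate, which can stay near peak levels throughout this schedule. Since clearance data are sparse, we will assay sibling heads from both genotypes by tandem mass spectrometry at 15 minutes, two hours and every recording day. Retention will equal each mean divided by that genotype's highest time-point mean. Regardless of latency, discharges will count as spontaneous only when kainate is negligible. Otherwise, we will compare recurrent post-injection seizures and state that drug action and lasting change cannot be separated.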